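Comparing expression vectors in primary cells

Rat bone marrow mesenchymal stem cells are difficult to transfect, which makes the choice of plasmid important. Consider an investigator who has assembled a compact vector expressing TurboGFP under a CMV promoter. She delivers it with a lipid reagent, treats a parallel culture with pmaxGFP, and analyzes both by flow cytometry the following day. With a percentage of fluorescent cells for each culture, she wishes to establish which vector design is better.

The two percentages cannot answer her question until both vectors carry the same reporter. A cytometer misses any expressing cell whose signal is buried in autofluorescence, so apparent efficiency tends to follow brightness. Kinship between proteins offers no protection. When the aggregating GFP of pmaxGFP is replaced by its nonaggregating relative TurboGFP, cells are dimmer and fewer register as positive. The kit plasmid thus begins with an advantage unrelated to its backbone. Stable aggregates may be the reason, but this is unproven, and the effect has not been widely tested.

The remedy is one additional construct. The investigator substitutes her own reporter, together with its translation start context, for the GFP in the control. Its position must also correspond, because the first gene of a bicistronic message loses about a third of its expression, and an IRES-driven second gene is roughly threefold lower again.

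She then introduces equimolar quantities of her vector (A), the substituted control (B) and the original control (C) into the rat cells, using a nonfluorescent plasmid to place the gate. An easily transfected line is a poor stand-in, since it can conceal differences. Reagent, passage and density can cause twofold variation, so she repeats the experiment on separate days and forms ratios within each day, for both percentage and intensity:

A/C = (A/B) × (B/C)

Here A/B is the vector effect she set out to find, and B/C is the reporter effect, which must be measured in her own cells. If A and B are similar and both below C, the reporter insert explains the gap. If A is below B, the promoter and intron are the first elements to test.

Finally, she checks whether the positive population runs into the negative peak, a sign that brightness is influencing the count. Any claim about delivery needs separate evidence, such as qPCR for plasmid in isolated nuclei. The extra cloning can be omitted when reporters are already identical or the aim is simply to verify transfection.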